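A genome analyst might reasonably assume that DNA dragged to a new site by a mobile element will be long enough to trace to one origin. Some real passengers, however, are only about ten bases long, and others match several places. Insisting on length and uniqueness undercounts them.

Someone recording from cells might likewise expect a real proton current to be large. Certain tiny immune cells from tumours produce very little, so a minimum amplitude would probably exclude many good recordings. In each case, a description of the usual specimen has hardened into a definition.

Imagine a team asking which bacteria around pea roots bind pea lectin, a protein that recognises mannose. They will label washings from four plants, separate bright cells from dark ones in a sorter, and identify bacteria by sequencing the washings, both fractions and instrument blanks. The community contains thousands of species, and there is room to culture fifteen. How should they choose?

The usual binder is detectable before sorting and commoner afterwards. Make that the definition, and scarce species go the way of the short passengers and small currents, leaving the lectin apparently partial to common root dwellers. Such losses occur with gut samples. For roots they remain a suspicion, which testing some rejects would check.

The team should therefore keep two lists. One ranks well-measured species by enrichment. The other, without scores, holds species undetected in the washings but found repeatedly among bright cells. Those equally evident in blanks or matched dark fractions lose priority. A reputation for living on skin should disqualify nothing, because an accidental visitor can still bind. Candidates from both lists should be grown in pure culture, and counted as binders only if free mannose reduces their staining.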